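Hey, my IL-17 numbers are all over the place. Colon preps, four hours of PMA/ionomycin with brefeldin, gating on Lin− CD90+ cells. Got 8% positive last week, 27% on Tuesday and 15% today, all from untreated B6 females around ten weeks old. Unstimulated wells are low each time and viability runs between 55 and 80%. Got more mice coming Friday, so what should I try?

My best bet is variation in the preps, since rough digests both blunt cytokine responses and change which cells you recover. Check whether IL-17 tracks with viability across your three runs. On Friday, use one collagenase lot, wash out the EDTA thoroughly, and fix the timing, starting with 30 to 40 minutes at 37°C. Aim for viability above 75%.

Next comes the gate. Lin− CD90+ includes plenty of ILC2s in colon, and IL-17-producing T cells can slip in as they lower surface CD3 and TCR. CD5 stays high on activated αβ T cells, so give it its own channel and set the boundary with an FMO and the sample's own T cells. Add RORγt, intracellular CD3 and a fixable viability dye, then report IL-17 within RORγt+ CD3− CD5− cells.

Stimulation can drift too, so use single-use aliquots, typically 50 ng/ml PMA and 500 ng/ml ionomycin, with equal cell numbers per well. An aliquot of one frozen splenocyte batch makes a handy control for each run.

To separate these, process three or four mice individually on Friday, split one colon lengthwise into two independent digests, and stimulate everything in duplicate. Disagreement between wells points to stimulation or staining, and disagreement between halves points to digestion. If only the mice differ, suspect microbiota, especially segmented filamentous bacteria. In that case, stick to one supplier and room, and cohouse for two to three weeks. Whatever you find, run the groups you want to compare on the same day.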